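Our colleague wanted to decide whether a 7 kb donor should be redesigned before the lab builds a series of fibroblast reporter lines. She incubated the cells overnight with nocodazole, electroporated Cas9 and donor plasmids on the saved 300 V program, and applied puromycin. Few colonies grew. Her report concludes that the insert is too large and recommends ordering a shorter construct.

Fibroblasts arrested overnight in nocodazole are much more easily killed by electroporation than untreated ones. A normally safe 300 V can destroy most of the sample, so sparse colonies cannot yet be blamed on the donor.

She should repeat the delivery after a 15-hour arrest, beginning at 250 V in a 4 mm cuvette, where most cells should live. Alongside it, she should try 225 V and 300 V. Survival is the next-day live count divided by that of an equally seeded, arrested, unpulsed sample, and the best voltage leaves the most live transfected cells.

Since arrest improves knock-in only marginally, a more promising repeat uses untreated cells, the saved program and 70 µg/ml nocodazole in the cuvette. She should plate them without drug and replace the medium 15–18 hours later. A severalfold apparent gain is possible, but support is limited to one reporter system and other labs' experience varies, so she needs a matched DMSO sample. Redesign should wait until she has sequenced both junctions at about day ten.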